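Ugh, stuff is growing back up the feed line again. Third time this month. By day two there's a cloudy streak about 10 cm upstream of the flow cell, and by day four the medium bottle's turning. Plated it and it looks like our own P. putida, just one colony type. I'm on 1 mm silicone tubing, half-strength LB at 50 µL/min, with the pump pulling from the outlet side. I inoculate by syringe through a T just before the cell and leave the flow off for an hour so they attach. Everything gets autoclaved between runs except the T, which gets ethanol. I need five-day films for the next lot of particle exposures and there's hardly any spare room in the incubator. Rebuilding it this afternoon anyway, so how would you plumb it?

I'd put an air break in the feed and inoculate well downstream of it. Your P. putida is almost certainly swimming and spreading up the tubing wall, where flow is slowest, with a head start during the static hour.

Plumb it in this order: vented bottle, pump, drip chamber, clamp, inoculation port, cell, waste.

- Make the chamber from a small autoclavable vial with two needles through a septum. Medium drips from the short one, clear of the wall, and leaves through the submerged one. Keep it upright and airtight.
- Put the pump and bottle outside the incubator, with a coil of tubing inside to warm the feed. Pushing also draws in fewer bubbles.
- Replace the T with an autoclavable one with a septum, since ethanol can miss its crevices. Use new tubing and fresh medium, and autoclave the line assembled.
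- Clamp just upstream of the T, inject slowly with the outlet open, and leave it clamped for the hour. Unclamp before restarting.

Five days takes 360 mL, so start with 500 mL and avoid a bottle change. Some growth below the chamber is expected. If it gets above, check for splashing or flooding. If the vial won't fit, use a sterile 0.2 µm inline filter upstream of the clamp, and watch for clogging.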